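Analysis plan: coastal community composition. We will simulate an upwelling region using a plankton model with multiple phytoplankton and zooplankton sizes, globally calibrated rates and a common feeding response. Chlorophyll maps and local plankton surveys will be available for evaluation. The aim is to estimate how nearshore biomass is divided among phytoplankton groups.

Because chlorophyll can conceal a wrong community, we will evaluate each group's biomass. A diatom deficit will trigger one rerun with grazer thresholds T = 0.012·V^0.27 mmol C/m³ (V is grazer volume in µm³). In one upwelling model, this produces coastal diatom dominance, whereas stronger shared refuges do not.

The saturation and refuge factors will become X/(X + k)·(1 − exp(−ΛX)), where X is preference-weighted prey exceeding T (otherwise zero), k is half-saturation and Λ = 1 m³/mmol C. We anticipate few large zooplankton, and will adopt the change if diatoms recover with acceptable chlorophyll and grazers.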